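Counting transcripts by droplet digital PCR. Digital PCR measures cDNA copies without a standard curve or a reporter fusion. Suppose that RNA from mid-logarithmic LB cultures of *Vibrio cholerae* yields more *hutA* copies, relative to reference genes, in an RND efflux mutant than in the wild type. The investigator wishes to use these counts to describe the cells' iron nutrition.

Count *irgA*, *tonB1* and *vibF* transcripts too, and include *cpxR* deletions of both strains. Even exact counts cannot reveal which regulator acted. In LB, efflux failure raises *hutA* through the stress regulator CpxR, leaving those other Fur targets unchanged. An iron-treated sample cannot resolve the cause, because iron, like loss of siderophore production, also silences Cpx.

Divide normalized mutant counts by wild-type counts in each *cpxR* background. Infer Fur derepression when several ratios stay elevated without CpxR. When only *hutA* rises, and that rise needs CpxR, attribute it to envelope stress.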